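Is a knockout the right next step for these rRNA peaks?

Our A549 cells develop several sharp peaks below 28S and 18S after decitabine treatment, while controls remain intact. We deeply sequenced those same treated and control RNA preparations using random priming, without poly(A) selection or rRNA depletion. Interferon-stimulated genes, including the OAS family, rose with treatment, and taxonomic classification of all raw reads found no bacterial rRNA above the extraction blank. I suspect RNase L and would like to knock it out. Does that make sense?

The absence of bacterial rRNA in undepleted, randomly primed libraries is the useful detail here, especially since they came from the preparations that gave the peaks. Sharp bands in drug-treated cultures ordinarily need a Mycoplasma test before interpretation, because infection can replace diffuse degradation with discrete fragments. An infection would have contributed plenty of bacterial rRNA to libraries made your way. Your data already answer that concern, so proceed with the knockout.

RNase L is a sensible candidate because it produces discrete rRNA fragments when activated through the OAS pathway. Use two independent guides and a non-targeting control, and confirm loss of the protein. Treat all the lines with decitabine or vehicle together, and include transfected poly(I:C) as a positive control for cleavage.

If the peaks disappear in the knockouts and return with wild-type RNase L, but not with a catalytically inactive version, you have good evidence that they depend on its activity. If they remain, examine apoptosis next. Increased OAS expression alone does not establish that the nuclease is active.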